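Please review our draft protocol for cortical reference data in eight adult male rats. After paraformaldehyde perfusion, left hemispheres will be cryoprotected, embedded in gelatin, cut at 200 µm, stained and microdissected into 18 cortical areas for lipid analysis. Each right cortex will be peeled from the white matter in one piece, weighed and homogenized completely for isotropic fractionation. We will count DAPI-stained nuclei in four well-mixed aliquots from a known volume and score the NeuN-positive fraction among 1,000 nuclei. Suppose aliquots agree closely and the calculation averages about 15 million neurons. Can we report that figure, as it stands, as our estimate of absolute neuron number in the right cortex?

The estimate is the concentration of nuclei multiplied by the suspension volume and the NeuN-positive fraction. It holds if the suspension represents the whole cortex and the nuclei are preserved and correctly classified.

The two hemispheres are handled very differently, and gelatin embedding, sectioning and microdissection could all lose tissue or alter its weight. Those steps apply only to the left side, however, and nothing measured there enters the calculation. The right cortex is removed in one piece and homogenized completely, so there is no scaling up from a selected region. Shrinkage during fixation changes density but leaves the total unchanged. A little adhering white matter would add mostly non-neuronal nuclei, raising the total count while lowering the NeuN-positive fraction correspondingly.

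Close agreement among aliquots establishes good mixing but cannot exclude a loss common to all of them. There is, though, no particular reason to suspect one here. Paraformaldehyde fixation is the normal way to make nuclei withstand homogenization, and no prolonged storage that might mask NeuN is described. The major NeuN-negative neuronal populations, such as Purkinje and mitral cells, lie outside the cortex being counted.

Sampling error is modest. If roughly 40% of nuclei are positive, scoring 1,000 gives a standard error of about 1.5 percentage points, or 4% of the neuron estimate per animal, and averaging eight rats reduces it further. The magnitude is also sensible: the commonly recalled figure is around 30 million neurons for both rat cortices together, although the argument does not depend on that match.

Nothing in the protocol suggests an appreciable risk of bias beyond the ordinary limits of the method. The work can go ahead as drafted, and about 15 million can be reported, with the usual between-animal variation, as the estimate of absolute neuron number in the right cortex.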